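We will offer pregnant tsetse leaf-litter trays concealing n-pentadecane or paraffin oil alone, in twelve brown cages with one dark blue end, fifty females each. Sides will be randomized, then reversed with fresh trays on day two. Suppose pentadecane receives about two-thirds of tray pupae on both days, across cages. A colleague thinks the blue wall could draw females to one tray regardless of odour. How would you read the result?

Your colleague's mechanism is plausible, since tsetse respond strongly to dark blue, so follow a female from the cage to the count. If the wall alone chose her tray, pentadecane would win when placed at the blue end and lose when moved away. A cage giving two-thirds on day one would give about one-third on day two, averaging a half. Your preference survives reversal across cages, so the wall cannot explain it, although it could add scatter or dilute the effect.

Next, the larva could crawl away or be deposited on the floor. Larvae normally burrow promptly in loose litter, and moving a sixth of all tray pupae from control to baited trays is implausible. Floor births simply fall outside your denominator, so report them separately. Finally, odour from earlier pupae could attract later mothers, but fresh trays reset that overnight, and it would not consistently favour pentadecane without an initial preference.

I would read this as a real preference of about two to one for pentadecane-treated trays among females giving birth in trays under these conditions. Use the cage as the unit of analysis, and show the baited share at each end so your colleague can see how much the wall contributes.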